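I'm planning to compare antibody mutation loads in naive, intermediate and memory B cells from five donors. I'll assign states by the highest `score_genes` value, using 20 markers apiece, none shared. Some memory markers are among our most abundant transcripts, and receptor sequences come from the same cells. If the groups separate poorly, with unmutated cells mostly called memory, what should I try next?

Your lists differ in expression level, and when a side property feeds a score, it can reorder the contestants. Bacterial surfactant halos are similar: a wide one can overrate a strain, probably because its product simply travels farther.

Here, markers at the top of the widest expression bin get controls that are too low. The resulting head start can sweep naive cells into memory, diluting that group's mutation load, even without shared genes.

Don't wait for disappointment. Use Adjusted Neighborhood Scoring from the outset. Combine the donors, sort genes by mean log-normalized expression, and drop markers in the top 50. From each remaining marker, subtract the mean of its best-matched window of 100 non-signature genes. Average within lists, then label by the highest.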